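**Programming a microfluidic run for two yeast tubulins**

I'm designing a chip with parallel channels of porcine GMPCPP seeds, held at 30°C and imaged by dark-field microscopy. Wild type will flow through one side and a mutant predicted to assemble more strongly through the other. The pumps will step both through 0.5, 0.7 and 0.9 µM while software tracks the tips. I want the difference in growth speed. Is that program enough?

Add a scouting run that takes the pure mutant much lower. Your chip still relies on growth from seeds, and a strongly assembling mutant can give no usable growth at wild-type concentrations despite being active. With β-T238A, the obstacle is excess nucleation, and the workable range lies about threefold lower. A tracker that returns no rates will not tell you that.

First, cover roughly 0.1 to 0.9 µM with pure mutant, keeping a wild-type channel at a concentration where it grows. Use fresh channels so that leftover polymer cannot confuse later steps, and look at the images yourself.

Next, program several steps within whatever range gives clean elongation. If that includes your original steps, keep the side-by-side design. If the proteins share no range, regress growth rate on concentration separately and compare the two slopes.

If the mutant gives nothing anywhere, fill its reservoir with equal amounts of mutant and wild type. Deliver totals of 0.5, 0.7 and 0.9 µM, with pure wild type at those totals next door. Give a third channel wild type at 0.25, 0.35 and 0.45 µM. It should stay quiet, but the lower limit of about 0.5 µM is not firmly documented, so verify it on your chip. The mixture is working when its seeds extend and those in the third channel do not.

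The precedent is α-V410A, which appears, on limited evidence, to show no dynamics on these seeds when pure. Its 1:1 mixture outgrows wild type, with a slope about twice as steep. Whether another mutant or ratio will work has yet to be settled.

Write the final pump program after scouting. Use pure mutant if it has a window, and otherwise try the mixture and export its speeds as mixture speeds.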